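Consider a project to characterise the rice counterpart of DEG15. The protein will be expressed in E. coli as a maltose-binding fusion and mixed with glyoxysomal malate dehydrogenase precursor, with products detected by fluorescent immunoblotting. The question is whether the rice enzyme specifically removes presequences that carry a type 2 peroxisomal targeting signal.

Begin with what produces a band. Mature-sized product is the sum of specific processing and any other cleavage at or near that site. A protease unrelated to DEG15 has been described as cutting this precursor correctly, so the second contribution cannot be assumed to be zero. One band therefore cannot establish the first.

A true processing enzyme should also mature thiolase and citrate synthase precursors. Arabidopsis DEG15 from E. coli reportedly misses both despite cutting malate dehydrogenase. Whether rice behaves similarly has to be tested. Hence use all three substrates, with buffer and an inactive fusion to expose background.

Next consider a missing band. Product requires both a competent enzyme and a cleavable substrate, so absence implicates the enzyme only once cleavability is shown. Hence, if only malate dehydrogenase matures, compare non-denatured wild-type and deg15 Arabidopsis cotyledon extracts on the same substrates. Processing by wild type alone implies a deficient rice preparation or a missing plant factor. No processing by wild type, or equal processing by both, permits no verdict.

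It follows that you should characterise this batch if all three products appear and the negative controls lack them. Try another source if it fails on validated substrates, and take the question into plants if they cannot be validated.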